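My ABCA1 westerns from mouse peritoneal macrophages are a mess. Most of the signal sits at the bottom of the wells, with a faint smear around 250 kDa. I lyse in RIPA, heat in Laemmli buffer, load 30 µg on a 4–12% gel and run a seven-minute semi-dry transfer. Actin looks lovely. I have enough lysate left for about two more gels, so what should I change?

Stop heating the samples. ABCA1 is a large membrane protein that aggregates when boiled, which explains the signal in the wells. Use lysate that hasn't been heated, add Laemmli buffer with fresh 50 to 100 mM DTT, and leave it for 20 minutes at room temperature. Already boiled aliquots are unlikely to recover.

Seven minutes is also short for a 250 kDa protein. Wet transfer overnight at 30 V in the cold onto 0.45 µm PVDF, with 10% methanol and 0.02% SDS.

Keep your current gel type, and use the first to compare room temperature with 37 °C for 15 minutes, staining it afterwards to check the transfer. If the band is clean but faint, treat your next macrophages overnight with 1 µM T0901317 as a positive control.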